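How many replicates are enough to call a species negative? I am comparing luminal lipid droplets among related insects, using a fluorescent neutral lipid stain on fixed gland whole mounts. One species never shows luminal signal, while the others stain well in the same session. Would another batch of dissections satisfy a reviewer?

**Best answer:** Adding animals is the usual response, but if this species' gland wall blocks dye, every replicate repeats the error. Your positive species validate only the reagents and imaging.

Score it unknown, then puncture further glands and restain, with an opened positive species alongside. Check that the contents remain, and image near the opening. Luminal structures that now take the lipid stain count as present. Call them absent only when the exposed secretion stays negative, a chemically different dye agrees, and differential interference contrast reveals nothing resembling the droplets of the other species.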